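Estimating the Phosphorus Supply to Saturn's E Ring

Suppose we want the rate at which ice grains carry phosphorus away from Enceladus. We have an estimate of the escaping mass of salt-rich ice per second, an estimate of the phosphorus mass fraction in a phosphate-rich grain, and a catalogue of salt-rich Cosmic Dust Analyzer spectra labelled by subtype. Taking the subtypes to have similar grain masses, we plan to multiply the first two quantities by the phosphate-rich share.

The rate is proportional to that share, and taking it from the whole catalogue will probably make the answer nearly threefold too low. Only about a third of salt-rich recordings start on impact charge. The rest usually start when Na⁺ arrives, and so omit this defining line. Cluster peaks still identify chloride and carbonate grains, whereas phosphate grains apparently never enter the catalogue.

Begin by tabulating subtype against trigger mode. If a fraction f of the catalogue is impact-triggered, all k phosphate spectra would fall there by chance with probability f^k. Given a strong association, use only the N impact-triggered spectra and calculate p = k/N. Then the phosphorus rate is the salt-rich mass rate × p × the phosphorus mass fraction.

Propagate an exact binomial interval for p alongside the other uncertainties. Repeat with the unrestricted share to see whether your conclusions survive a conservative value.

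The correction rests on few events, and it overshoots if phosphate grains trigger on impact more readily. Test the proposed loss by cropping complete spectra just after Na⁺ and reclassifying them.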